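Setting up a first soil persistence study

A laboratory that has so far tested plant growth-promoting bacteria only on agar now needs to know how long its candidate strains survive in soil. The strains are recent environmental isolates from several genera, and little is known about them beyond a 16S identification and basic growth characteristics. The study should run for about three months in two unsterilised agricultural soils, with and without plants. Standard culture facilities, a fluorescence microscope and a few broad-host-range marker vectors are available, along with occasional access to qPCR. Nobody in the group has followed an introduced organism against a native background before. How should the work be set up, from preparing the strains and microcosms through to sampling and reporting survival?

Use spontaneous rifampicin-resistant derivatives and follow them by selective plating, with qPCR as a check. This works across many genera and avoids relying on plasmids, whose loss during three months without selection would look like death.

1. Check the soil background. Plate both soils on rifampicin (100 µg/ml) with cycloheximide (100 µg/ml) against fungi. If native colonies interfere, add a second resistance, such as streptomycin. Also check the 16S identifications for likely pathogens.

2. Select mutants by spreading about 10⁹ cells on rifampicin agar. Keep several per strain and choose one that matches its parent in growth and plant-beneficial traits, and stays resistant after about 50 generations without antibiotic. Freeze stocks.

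3. Prepare microcosms with 100 to 200 g of fresh soil, sieved to 2 to 4 mm and preincubated for a week. Maintain about 60% of water-holding capacity by weight, at 20 to 25 °C. Allow four destructively sampled pots per strain, soil, planting treatment and date, plus uninoculated controls. That is 112 pots per strain over seven dates, so start with two or three strains.

4. Mix in washed cells at about 10⁷ CFU per gram. A two-week pilot will reveal recovery problems and suitable dilutions.

5. Sample within hours of inoculation and on days 3, 7, 14, 28, 56 and 90. Shake 5 g of soil in 45 ml of saline for 30 minutes, dilute and plate. Process rhizosphere soil separately, dry a subsample for moisture, and freeze another for DNA.

6. Confirm some colonies at each date by BOX-PCR against the parent. Run qPCR on selected dates with strain-specific primers, since 16S primers will also detect native relatives. It can reveal unculturable cells but also counts DNA from dead ones.

Report log CFU per gram of dry soil over time, with variation, day-zero recovery and the detection limit (about 100 CFU per gram). Record blank plates as below detection. Save the fluorescent vectors for short root microscopy experiments, after checking their retention in each strain.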